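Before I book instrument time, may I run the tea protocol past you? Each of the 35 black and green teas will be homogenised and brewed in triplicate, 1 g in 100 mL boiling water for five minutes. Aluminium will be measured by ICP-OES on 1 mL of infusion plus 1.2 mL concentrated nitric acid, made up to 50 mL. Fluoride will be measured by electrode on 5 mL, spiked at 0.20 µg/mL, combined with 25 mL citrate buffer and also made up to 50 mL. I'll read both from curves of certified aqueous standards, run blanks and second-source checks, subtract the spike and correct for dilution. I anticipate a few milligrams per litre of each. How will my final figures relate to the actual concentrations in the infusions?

Let's put 3 mg/L of each through the dilutions. Aluminium reaches the plasma at 60 µg/L, comfortably above typical detection limits of a few µg/L. Fluoride reaches the electrode at 0.3 mg/L before counting the spike, within its working range.

Could aluminium hide fluoride? It does bind it in tea, but our measuring solution holds only about 11 µM aluminium. Half that solution is buffer, which at usual strength and pH supplies a roughly thousandfold or greater excess of citrate. That takes up the aluminium and frees nearly all the fluoride, provided we allow a few minutes and buffer the standards identically.

Could dissolved tea disturb the plasma? Roughly 3 g/L of extracted solids becomes 0.06 g/L after dilution, far below the gram-per-litre levels where we'd expect trouble. With standards in similar acid, any bias should be slight.

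So we should recover the actual total aluminium and fluoride concentrations in the infusions, to within roughly 5 to 10%. We multiply the blank-corrected aluminium by 50 and fluoride by 10, subtracting the spike before multiplying if 0.20 µg/mL refers to the final flask, or afterwards if it refers to the aliquot. We can book the instrument.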